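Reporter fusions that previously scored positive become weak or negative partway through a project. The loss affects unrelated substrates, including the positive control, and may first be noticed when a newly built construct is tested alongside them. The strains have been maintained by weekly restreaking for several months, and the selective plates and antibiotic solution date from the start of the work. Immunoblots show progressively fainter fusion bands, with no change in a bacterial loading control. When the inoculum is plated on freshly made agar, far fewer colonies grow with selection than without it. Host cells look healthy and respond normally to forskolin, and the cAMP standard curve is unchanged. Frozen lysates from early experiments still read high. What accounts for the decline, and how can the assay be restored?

The strains are most likely losing the reporter plasmid because the old plates and antibiotic no longer maintain selection. Plasmid-free cells tend to grow faster, so months of restreaking let them take over. The plating result is the strongest evidence, since most of the viable inoculum is no longer resistant. Fewer carriers explain the fading bands despite steady loading, and the effect on unrelated fusions. The forskolin response, standards and old lysates show that the host cells and cAMP detection are sound.

Go back to the earliest frozen stocks. Make fresh antibiotic solution and plates, adding the drug once the agar has cooled to about 50 to 55 °C, and check that the plasmid-free parent fails to grow. Streak for single colonies and keep selection in the liquid cultures. If there are no early stocks, transform sequence-verified plasmid into the frozen parent. Rescuing a resistant colony from the current plates is a last resort, as it may have acquired other changes.

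To confirm the cause, patch about 50 colonies from nonselective agar onto fresh selective plates, and test a few sensitive ones for the plasmid by PCR. Before resuming, check that the recovered strains give similar counts with and without selection and a strong fusion band. Then run the positive control beside a secretion mutant at the original MOI.

If resistance returns but the band stays weak, sequence the whole plasmid, since burdensome fusions can select for deletions or promoter mutations. If loss continues despite fresh selection, reduce expression with a tighter inducible promoter or a stable low-copy vector, or integrate the fusion. Carbenicillin is also worth substituting if you use ampicillin.

From now on, streak from the freezer every week or two, store antibiotic in frozen aliquots and use plates within about a month. Repeat all negatives and quantitative comparisons from the period of decline, including the new construct, which has not yet had a fair test.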